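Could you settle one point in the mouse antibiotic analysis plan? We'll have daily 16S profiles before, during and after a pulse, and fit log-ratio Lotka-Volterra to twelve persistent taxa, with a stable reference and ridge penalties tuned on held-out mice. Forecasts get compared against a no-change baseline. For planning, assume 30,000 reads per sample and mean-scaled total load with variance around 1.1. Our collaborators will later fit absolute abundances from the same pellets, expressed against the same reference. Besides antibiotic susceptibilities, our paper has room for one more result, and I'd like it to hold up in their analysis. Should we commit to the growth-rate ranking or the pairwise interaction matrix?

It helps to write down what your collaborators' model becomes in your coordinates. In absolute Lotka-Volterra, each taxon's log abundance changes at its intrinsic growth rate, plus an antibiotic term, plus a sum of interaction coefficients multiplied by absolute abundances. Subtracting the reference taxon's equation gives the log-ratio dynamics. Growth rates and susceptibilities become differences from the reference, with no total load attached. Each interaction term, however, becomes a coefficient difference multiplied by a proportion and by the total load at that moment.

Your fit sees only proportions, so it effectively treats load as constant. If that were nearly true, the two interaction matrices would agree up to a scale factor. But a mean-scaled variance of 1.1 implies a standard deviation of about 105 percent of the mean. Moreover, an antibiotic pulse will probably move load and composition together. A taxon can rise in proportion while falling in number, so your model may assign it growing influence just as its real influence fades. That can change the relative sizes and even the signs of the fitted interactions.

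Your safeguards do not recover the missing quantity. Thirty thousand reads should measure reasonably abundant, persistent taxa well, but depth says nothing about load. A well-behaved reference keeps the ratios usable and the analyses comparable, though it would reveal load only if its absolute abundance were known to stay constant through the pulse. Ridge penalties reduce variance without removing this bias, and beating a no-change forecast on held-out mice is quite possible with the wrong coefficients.

Are the growth rates protected just because load is absent from their term? They are fitted intercepts, so they can take up whatever the faulty interaction terms leave unexplained. Also, because proportions sum to one, you can add any constant to a taxon's growth rate and subtract it across its interaction row without changing a prediction. Your ranking therefore depends on how the penalty divides them. Neither candidate is safe on algebra alone, and it cannot tell us which error will be larger.

What can happen with real data is that, at a scaled load variance near one, the two fits' growth rates bear essentially no relation to each other while their interactions still agree reasonably well. That is an observation with a narrow evidence base and no established cause, but it is the best guide for load swings like yours.

Commit to the pairwise interaction matrix, reported as differences from the reference, and emphasise the strong entries. Once your collaborators have their fit, correlate their reference-subtracted matrix with yours to check that the agreement holds here.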